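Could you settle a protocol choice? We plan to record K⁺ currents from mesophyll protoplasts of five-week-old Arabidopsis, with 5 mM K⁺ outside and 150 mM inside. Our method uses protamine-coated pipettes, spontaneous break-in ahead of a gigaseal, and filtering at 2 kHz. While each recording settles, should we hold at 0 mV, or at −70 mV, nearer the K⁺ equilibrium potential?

Whichever you choose, a cell that hasn't yet sealed must endure it for minutes. A waiting condition is a treatment in its own right, and one that suits tightly sealed cells may not suit others.

Your −70 mV option comes from conventional recording, where sealing precedes break-in. In Arabidopsis leaf protoplasts that open first, negative holding often makes the inward current grow until the cell is lost, so you could spend the day waiting for seals that never come. This is one laboratory's experience, and the mechanism is unknown.

Choose a 0 mV command, and set it before contact. K⁺ channels stay open there, but the holding current usually declines and stabilizes within ten minutes. Then check input resistance and access with small steps, since even a poor seal passes little current near zero. Brief negative test pulses are tolerated, with a return to 0 mV for 20–30 seconds between sweeps.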